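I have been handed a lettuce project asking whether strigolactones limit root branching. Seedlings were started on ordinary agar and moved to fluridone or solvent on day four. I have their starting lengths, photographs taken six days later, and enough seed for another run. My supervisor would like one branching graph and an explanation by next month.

A root extends at its tip, so each photograph shows tissue made before treatment above tissue made during it. In Arabidopsis, fluridone raises lateral number on the former and cuts it on the latter. If lettuce does likewise, totals could look flat, new growth alone would show only suppression, and I might wrongly blame higher density entirely on short roots. My graph needs both zones.

I will approximate the boundary in the existing photographs from starting lengths. In the repeat, I will dot each tip's position at transfer and image daily. Around days three to four, I will compare emerged lateral counts and lengths in each zone with the equivalent solvent zone. A larger count above the dot is a real gain, although I must stage primordia to distinguish initiation from quicker emergence. Overall density will be emerged laterals divided by the distance from the root–shoot junction to the youngest emerged lateral.

Time matters too. Auxin appears to drive the early gain, but growth inhibition deepens during day three and tip auxin signalling falls by about day six. Those timings come from Arabidopsis under one set of conditions, so I must establish my own. I will sample roots apart from shoots for auxin within the first day. Auxin mutants could help, though their resistance is established mainly for elongation.

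To test the intended explanation, I will add back the strigolactone analogue GR24 and, separately, abscisic acid, and treat any available hormone mutants. Neither hormone looks like the main cause in Arabidopsis. A second phytoene desaturase inhibitor should reproduce an on-target response.

Finally, I will try about 20 µM retinal, which can reverse the branching changes in both zones. I will read elongation by day two, before that rescue fades. Even success would not prove that retinal was depleted or controls auxin breakdown.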